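Whole-mount staining is meant to locate RNA in regenerating tadpole tails. Reagents readily enter the notochord, a stiff internal rod, while its cut end is open. Once the wound seals, staining weakens even where RNA persists.

Acid hydrolysis is meant to measure the sugars in cellulose. Coarse powders yield too little glucose, probably because acid soaks into them slowly. Both methods undercount whatever their reagents cannot reach.

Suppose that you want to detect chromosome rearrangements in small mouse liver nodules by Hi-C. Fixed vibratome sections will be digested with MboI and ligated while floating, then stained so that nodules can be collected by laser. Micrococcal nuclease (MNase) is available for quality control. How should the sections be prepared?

Crosslinked liver encloses the chromatin much as healed tissue encloses the notochord. Sturdy, thick sections digest poorly, leaving fewer ligation junctions to reveal a rearrangement. Slow entry of MboI is the suspected reason. Longer treatment helps with tails and powders, but here the demonstrated remedy is to cut at about 10 µm.

1. Get strength from fixation: use 1% paraformaldehyde for 4 h at 17°C, then quench with glycine.
2. Cut at 8–10 µm in ice-cold PBS.
3. After lysis, give 1.2% SDS for 1 h at 65°C, which these sections tolerate, then 1% Triton X-100 for 15 min at 37°C.
4. Digest overnight with MboI and look for a shortened smear on a gel. Do not substitute MNase, which also digests sections too thick for MboI.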